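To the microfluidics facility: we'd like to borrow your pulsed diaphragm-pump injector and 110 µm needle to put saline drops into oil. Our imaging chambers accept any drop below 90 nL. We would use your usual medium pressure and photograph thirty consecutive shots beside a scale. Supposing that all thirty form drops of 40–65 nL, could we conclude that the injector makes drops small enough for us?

Yes, though judging how small a device can go from one drive setting can mislead. A drive that builds slowly towards a threshold may need extra time to work reliably, and so deliver more. That is probably why this injector's minimum at reduced pressure is about double the 25 nL available at maximum pressure and 10 ms or less.

Your drops may well be larger than the best it can do. However, you only need them below 90 nL, and the existence of a still smaller drop cannot overturn a pass. Use the usual medium setting, calculate each volume as πd³/6, and, if they fall in that range, go on to load your chambers with the same needle and settings.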